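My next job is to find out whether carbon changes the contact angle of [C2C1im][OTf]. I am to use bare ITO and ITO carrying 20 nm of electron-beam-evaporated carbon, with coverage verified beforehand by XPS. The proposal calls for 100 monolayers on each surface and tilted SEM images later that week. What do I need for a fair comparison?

Each angle comes from whatever surface the droplet touches on imaging day, which my earlier XPS cannot establish. With this liquid, ITO already shows through at 100 monolayers, though that rests on pictures rather than measured areas. I could be partly comparing ITO with itself.

No safe dose is known, so I'll begin lower. I'll inspect gaps and edges at high magnification against dosed bare ITO and an identically handled, undosed coating, confirming suspect gaps by AFM. Openings in both coatings mean fixing my preparation, while openings only after dosing mean going lower again. I'll compare angles away from edges, at a matched dose the carbon survives.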